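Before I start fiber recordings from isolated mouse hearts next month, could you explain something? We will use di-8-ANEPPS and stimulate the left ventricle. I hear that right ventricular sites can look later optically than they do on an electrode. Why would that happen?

Those upstrokes often have a fast phase followed by a slow one. The slow phase adds amplitude and postpones the halfway crossing, explaining at least part of a lag averaging about 2 ms. It may come from the septum showing through the thin wall, or from uneven activation within the wall.

Either way, sample fast, mark the two-phase sites, and retime everything at the Savitzky–Golay derivative peak, which roughly halves the error. Report both timings, and call a 1–3 ms delay at those sites conduction only when unipolar electrograms confirm it.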